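To change shape, a ring-shaped peptide may need two neighbouring backbone angles to flip together. Simulations that cannot cross this barrier may agree, run after run, on a wrong structure. A different simulation protocol can expose the error.

Similarly, a bead carrying opposing motor proteins may pull repeatedly in one direction along a filament, probably because the same patch keeps facing the track. Lifted and allowed to tumble, it may reverse. In both cases, repetition preserves the very condition that needed varying.

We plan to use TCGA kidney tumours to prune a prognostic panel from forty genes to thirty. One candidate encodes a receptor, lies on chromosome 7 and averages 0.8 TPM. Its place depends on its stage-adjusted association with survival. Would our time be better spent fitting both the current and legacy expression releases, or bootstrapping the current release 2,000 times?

Every bootstrap sample inherits one set of processing decisions, and repeats cannot reveal uncertainty in what they share. Resampling is another pull from the unmoved bead, whereas changing pipelines lets it tumble. For a weak gene, standard quantifications can correlate at only about 0.4, probably because sparse reads are assigned differently. The candidate could be kept or dropped through an accident of downloading.

Use both releases, designating the primary beforehand. Match patients between STAR and RSEM, measure the correlation, and standardize each source within that matched set. Fit identical Cox models and report both per-standard-deviation hazard ratios with intervals. Neither source is known to be more accurate, so if conclusions conflict, retain the primary estimate and mark the candidate as processing-sensitive.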